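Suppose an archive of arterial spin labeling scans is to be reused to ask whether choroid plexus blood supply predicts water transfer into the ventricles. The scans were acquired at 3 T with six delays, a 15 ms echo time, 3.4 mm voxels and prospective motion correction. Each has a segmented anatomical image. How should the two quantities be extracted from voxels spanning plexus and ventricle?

Head movement is the first thing most analysts would query in old scans, but it was corrected during acquisition.

What needs thought is that neighboring sources share one measurement, and the conventional analysis sets one of them to zero. A fit cannot discard the signal that this leaves unexplained, so it enlarges another term. The satiety ratio used in rodents has this fault. By allowing no baseline interval between meals, it attributes the whole wait to the food and overrates small meals.

Conventional partial volume regression makes no allowance for label in cerebrospinal fluid (CSF). That label would be counted as plexus perfusion, so people with greater water transfer could appear to have a greater blood supply, helping to create the very relationship being sought.

For perfusion, include CSF as a matter of course. Without it, estimates are about 30% higher in plexus and 10% higher in cortex, even at ordinary delays. Confirm that the plexus is classed as gray matter, subtract the modeled arterial signal, and regress each delay on gray matter, white matter and CSF fractions in 5×5 kernels. Fit kinetics to the gray matter coefficient.

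The CSF coefficient cannot supply the second quantity. Arteries pass through the fluid and contaminate it even after subtraction, betraying themselves by an early peak and rapid decay. Use the archive for perfusion, and measure transfer with new scans at echo times around 1.3–1.8 s.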